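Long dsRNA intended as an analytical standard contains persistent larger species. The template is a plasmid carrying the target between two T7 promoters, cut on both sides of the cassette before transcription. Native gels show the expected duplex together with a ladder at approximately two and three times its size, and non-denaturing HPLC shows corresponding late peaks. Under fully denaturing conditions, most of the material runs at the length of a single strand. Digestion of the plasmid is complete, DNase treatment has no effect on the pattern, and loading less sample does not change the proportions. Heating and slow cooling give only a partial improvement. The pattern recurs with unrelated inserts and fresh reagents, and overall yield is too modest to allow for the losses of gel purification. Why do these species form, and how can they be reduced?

These are most likely noncovalent multimers of correctly sized strands, joined through their ends. Because the plasmid is cut outside the cassette, each polymerase runs through the opposing promoter and on to the cut. Every duplex therefore carries single-stranded 3′ tails of promoter and vector sequence, and complementary stretches in these, particularly palindromic polylinker sites, can link one duplex to another. That explains the recurrence with unrelated inserts, and why the links re-form on cooling.

The next possibility is branched annealing, in which one strand pairs with two partners, encouraged by high RNA and magnesium concentrations during cotranscription. T7 polymerase can also extend RNA 3′ ends by self-priming, but your denaturing result makes that a minor contributor.

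To distinguish them, digest an aliquot with a titration of RNase T1, or a little RNase A in 0.3 M NaCl, and run it on a native gel. Collapse to one band implicates the tails and gives you a way to rescue existing stock, although the trimmed ends will be slightly heterogeneous. Alongside, dilute another aliquot to about 0.05 mg/mL in 10 mM Tris, 1 mM EDTA and 50 mM NaCl, heat to 95 °C for two minutes and cool slowly. Improvement with dilution alone is consistent with either mechanism, but nuclease-resistant multimers that disappear this way suggest branching. Diluting only at loading would not undo either.

For a lasting fix, make two PCR templates, each with one promoter, designed so that the transcripts are exactly complementary, including the initiating G residues. Transcribe separately for two to three hours, treat with DNase, remove magnesium and nucleotides, and anneal equimolar strands under the dilute conditions above. Test a few strand ratios first, and concentrate by ultrafiltration without drying. Two 2′-O-methyl residues at the 5′ end of each reverse primer will reduce nontemplated additions.

If trimmed ends are acceptable, a rebuilt plasmid can improve both yield and purity in one tube. Inward-facing promoters can cut yield severalfold, probably because the polymerases collide. Use two outward-facing promoters about 225 bp apart, each followed by its own target copy and three tandem terminators, with the copies as direct repeats. Linearize in the backbone and treat the product with DNase and RNase T1 to remove the terminator tails. Termination plus trimming tends to leave fewer multimers than run-off transcription, though the reason is uncertain, so check a pilot by HPLC.

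If some multimer remains, collect the main peak from your non-denaturing HPLC, which usually recovers more than gel extraction. Reinject it after storage to confirm that it stays monomeric.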